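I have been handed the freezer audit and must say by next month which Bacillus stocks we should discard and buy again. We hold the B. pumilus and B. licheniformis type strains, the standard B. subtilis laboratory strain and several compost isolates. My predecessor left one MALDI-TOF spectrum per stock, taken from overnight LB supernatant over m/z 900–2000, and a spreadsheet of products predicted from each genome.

My first thought is to reject any stock missing its predicted lipopeptide, but that could discard authentic cultures. These two type strains can lack pumilacidin and lichenysin while carrying the clusters, for reasons that are unsettled. The laboratory B. subtilis has a defective activating enzyme, Sfp. Replacements would probably look the same.

The inherited spectra cannot settle absence either. Pumilacidins mostly stay on cells, and I only have supernatants. Here is what I need to do.

1. I will relabel the spreadsheet entries as candidates until each has been measured in that exact strain. I will run confirmed producers alongside everything, including the compost isolates. This matters most.

2. I will use LB, tryptic soy and glucose–glutamate medium, sampling from about 8 to 72 hours. For lichenicidin, I want tryptic soy agar at 12–30 hours.

3. I will extract cell surfaces with 50% acetonitrile containing 0.1% trifluoroacetic acid and spot supernatants separately. I need cyano-hydroxycinnamic acid matrix, positive reflector mode and at least m/z 800–3500.

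4. In surface extracts, I will seek the 14 Da pumilacidin ladder around 1050–1150, plantazolicin near 1336.5 and lichenicidins near 3021 and 3250. Those ribosomal peptides can appear without any lipopeptide. In supernatants, I will check for fengycins around 1450–1550 and bacillibactin at 883.4. The old scans could catch only its adducts at 905.4 and 921.4, and it cannot identify a species anyway.

5. I will test assignments against medium blanks, adducts 22 and 38 Da higher, and fragmentation, leaving unmatched peaks unnamed.

6. Wherever a signature is missing, I will check the producer control and confirm identity by protein fingerprinting. If both pass and every medium, time and fraction is negative, I will write "not detected under these conditions", since traces remain possible.

A stock goes on my replacement list if it fails on identity, purity or viability. A missing lipopeptide alone will not put it there.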